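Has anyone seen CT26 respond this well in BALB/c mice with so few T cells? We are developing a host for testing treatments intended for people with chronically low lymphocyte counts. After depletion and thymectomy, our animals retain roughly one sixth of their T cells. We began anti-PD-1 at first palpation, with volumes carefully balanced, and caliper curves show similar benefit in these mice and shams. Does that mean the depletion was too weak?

**Accepted answer:** Curves like these can arise when a small, immunogenic tumor asks so little of the immune system that the surviving T cells are enough. Balancing volumes just gives both hosts the same easy task.

Change the challenge before changing the depletion. Run antibody and isotype arms in each host across several starting sizes, with 100–200 mm³ among them. Look for a window where shams clearly benefit and depleted animals fall behind.

If none appears, try chemoradiotherapy first. The MC38 recipe is 12 Gy locally and 4 mg/kg intraperitoneal cisplatin for all arms at 100–150 mm³, followed by 10 mg/kg antibody two, five and eight days later. This can make resistant tumors responsive in controls while severely lymphopenic mice gain nothing, probably because expansion in draining nodes becomes limiting.

That rests on sparse evidence, and even MC38 behaves differently between laboratories. Check tolerability and sham benefit in your BALB/c model before scaling up. Then test the host × treatment × time interaction on log volume in a mixed model, and report every setting tried.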